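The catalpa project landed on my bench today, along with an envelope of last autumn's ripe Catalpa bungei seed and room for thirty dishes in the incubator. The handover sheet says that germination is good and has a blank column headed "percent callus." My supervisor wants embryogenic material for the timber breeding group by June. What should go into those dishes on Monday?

That column needs splitting by color. A routine 2,4-D plate with little cytokinin could score decently while growing nothing but brown callus that won't survive subculture. I'll fill the dishes with MS plus 1.5 mg/L BA and 0.2 mg/L NAA. Going to 2.0 mg/L BA would probably just add browning.

Compact green growth is my target, and I can hope for it on about every second explant. Embryogenic tissue comes later, so I'm scheduling two more cytokinin-rich stages, DKW and then MS again. Our genotype could behave differently, so I'll track each dish to the end.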